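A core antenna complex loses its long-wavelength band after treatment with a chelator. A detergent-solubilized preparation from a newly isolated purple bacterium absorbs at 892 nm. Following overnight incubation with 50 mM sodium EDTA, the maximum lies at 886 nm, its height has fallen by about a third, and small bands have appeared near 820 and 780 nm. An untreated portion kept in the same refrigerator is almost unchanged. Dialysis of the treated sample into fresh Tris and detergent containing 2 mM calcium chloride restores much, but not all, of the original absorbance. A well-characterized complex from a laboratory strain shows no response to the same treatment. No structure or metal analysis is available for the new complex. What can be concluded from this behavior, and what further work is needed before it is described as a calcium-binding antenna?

The results suggest that bound metal ions stabilise the complex and may tune its absorption, but do not identify calcium as the native ion. The 820 and 780 nm bands indicate partial dissociation, which could itself contribute to the shift. Recovery is ambiguous because dialysis also removed EDTA and sodium and refreshed the detergent.

First, dialyse treated portions against buffer containing no divalent metal, 2 mM calcium or 2 mM magnesium. Repeat the treatment with 1 to 5 mM EDTA or EGTA, alongside a sodium chloride control matching the original treatment's pH and ionic strength (roughly 0.3 M at pH 8). That control checks whether salt alone destabilises your complex, which the unaffected laboratory strain cannot rule out.

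Then measure metals per complex by ICP-MS in native, depleted and restored samples, after removing free calcium and including buffer blanks. Stoichiometric calcium that tracks the spectrum would justify “calcium-binding”. Until then, call it EDTA-sensitive.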